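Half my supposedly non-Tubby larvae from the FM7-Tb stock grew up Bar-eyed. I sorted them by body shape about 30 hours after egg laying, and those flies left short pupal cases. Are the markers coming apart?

No, Bar adults coming from short pupal cases show that the markers are staying together. You sorted too early. At 30 hours the larvae are first instars, and Tubby isn't dependable until the third, so balancer larvae went into your non-Tubby pile.

For the next round:

1. Collect eggs for about four hours and keep the cultures uncrowded, since differences in age and feeding obscure body shape.
2. Sort at about 80 to 96 hours at 25°C, or at wandering if the experiment allows. Branched anterior spiracles confirm third instar.
3. Rinse the larvae and compare them side by side as they crawl on agar. Judge length relative to width, because a sick mutant may be small without being squat, and leave out doubtful ones.
4. Let 20 or so from each pile pupate to check your calls. Any non-Tubby survivors should give long cases and adults without Bar.

If you need larvae at 30 hours, rebalance over an FM7 carrying GFP, such as the Kr-GFP or Dfd-YFP versions, and pick the nonfluorescent ones. For a one-off, you could instead measure larvae individually and genotype them afterwards by PCR.

Should the stock carry a lethal, finding no long third instars may simply mean that the mutants die earlier, in which case you'll need the fluorescent balancer anyway.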